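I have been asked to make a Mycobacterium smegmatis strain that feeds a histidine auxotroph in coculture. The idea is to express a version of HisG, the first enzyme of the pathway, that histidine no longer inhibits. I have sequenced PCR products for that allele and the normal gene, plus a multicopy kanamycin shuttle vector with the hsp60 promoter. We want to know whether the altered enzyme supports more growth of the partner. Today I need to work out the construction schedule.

Ordinarily I would build both plasmids in DH5α, but that assumes E. coli will tolerate them. It recognizes hsp60, so it would be making an enzyme with no brake from many gene copies. Feedback-resistant mycobacterial trpE can be unclonable this way even when its wild type is easy, and neither rich medium nor a missing partner subunit can be trusted to prevent that. Extra colony picking would probably get me nowhere.

The evidence for TrpE is slim, toxicity is only the likely cause, and HisG in M. smegmatis is an extrapolation. Still, skipping E. coli costs me little, so the variant ligation will go directly into its final host.

First I will make electrocompetent M. smegmatis. I will clone directionally, because every empty vector wastes slow screening time. The normal gene can take the DH5α route.

Next I will desalt most of the variant ligation into water and pulse it in a 0.2 cm cuvette, starting at 2.5 kV, 25 µF and 1,000 Ω. Ligations transform poorly, so the entire recovery goes onto 25 µg/mL kanamycin for three to five days.

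A little of each ligation can go into DH5α to test my worry. Getting only the wild type would suggest selection against the variant, and any rare variant clone would need full sequencing for inactivating changes. If both fail, I will check my ligations and cells first.

I will screen mycobacterial colonies with one vector primer and one insert primer, which shows orientation and ignores chromosomal hisG. A vector-only ligation plate will tell me how many to pick. Then I will digest and sequence amplicons covering the promoter and complete gene. Rescuing the plasmid into E. coli would bring the risk back.

Finally, I will compare variant, wild-type and empty-vector strains as feeders in histidine-free medium.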